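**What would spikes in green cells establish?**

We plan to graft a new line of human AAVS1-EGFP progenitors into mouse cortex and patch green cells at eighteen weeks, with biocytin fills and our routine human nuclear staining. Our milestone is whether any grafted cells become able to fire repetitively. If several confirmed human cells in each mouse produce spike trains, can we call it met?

**Best answer**

Whenever a tool may miss some of its targets, ask whether those cells could overturn your conclusion. Depleting most neutrophils can make them seem irrelevant to implant breakdown, possibly because the survivors suffice. In grafts, reporter silencing can hide neurons, perhaps the most mature, so green recordings may understate overall function.

But that threatens claims about absence or proportions. You are asking whether any grafted cells can fire trains, and nothing an unseen neuron does could undo those you record. Some silencing may well occur without affecting the answer. Patch the green cells, and if they fire as you describe, report the milestone as met.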